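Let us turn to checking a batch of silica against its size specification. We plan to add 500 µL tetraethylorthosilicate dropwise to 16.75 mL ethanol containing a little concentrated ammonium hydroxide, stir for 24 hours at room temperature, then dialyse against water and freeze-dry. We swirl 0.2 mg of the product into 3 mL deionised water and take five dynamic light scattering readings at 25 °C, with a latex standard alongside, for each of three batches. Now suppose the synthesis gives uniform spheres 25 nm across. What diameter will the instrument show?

Dynamic light scattering sizes whatever diffuses as a unit, so the answer depends on whether your spheres are still separate in the cuvette. If they were, hydration and intensity weighting would raise the reading only modestly, to roughly 27 to 35 nm.

The step that threatens this is freeze-drying. Dialysis removes the ammonia and lowers the pH, reducing the surface charge that keeps the particles apart. Growing ice crystals then pack them into narrow channels, and sublimation leaves them in direct contact. Fresh, bare silica is covered in silanols, which hydrogen-bond and condense into siloxane bridges between neighbours. You have no protective sugar or coating, and swirling supplies far too little force to separate them. Even sonication often gives only partial recovery.

A small amount of aggregation would be enough to matter. In the small-particle limit, scattering per particle rises with the sixth power of diameter, so clusters overwhelm the weak signal from single spheres at 0.07 mg/mL. Here I would expect most of the material to be aggregated. The latex will read correctly because it was never dried, and all three batches can share the same error.

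The instrument will most likely show hundreds of nanometres, possibly microns, with high polydispersity and readings that drift as large clumps settle. The exact value is unpredictable, but a good synthesis would appear to fail its specification. Measure a never-dried aliquot, diluted from the reaction or taken after dialysis, in water with about 1 to 10 mM salt. Use transmission electron microscopy to confirm the 25 nm primary diameter.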